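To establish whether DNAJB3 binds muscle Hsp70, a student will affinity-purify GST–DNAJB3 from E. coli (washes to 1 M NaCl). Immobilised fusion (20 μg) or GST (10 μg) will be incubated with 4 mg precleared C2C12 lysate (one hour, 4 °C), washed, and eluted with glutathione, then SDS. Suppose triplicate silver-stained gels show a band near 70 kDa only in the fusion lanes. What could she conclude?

Imagine we announce binding to muscle Hsp70 and turn out to be wrong, despite clean GST lanes and three matching gels. Where could the band have entered? It would have to travel specifically with the fusion, which takes us back to the bait purification.

E. coli has its own abundant Hsp70, DnaK, which runs near 70 kDa. It commonly accompanies recombinant proteins, and our bait carries a J domain, whose job is to engage Hsp70s. DnaK can also grip exposed hydrophobic segments of the fusion as a client. Salt at 1 M does not reliably break that grip, since release is driven by ATP. Well-folded GST carries much less DnaK, so its lane stays clean, and preclearing the lysate does nothing about contamination already on the beads.

How much would we need? Silver detects a few nanograms, and just 0.1% contamination of 20 μg of bait gives us 20 ng. Carryover at that level or higher is likely here, and it would recur in every replicate. Mouse Hsp70 may bind too, but we could get this band with no muscle lysate at all.

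She can conclude only that a roughly 70 kDa protein accompanies the fusion, and it may well be bacterial DnaK. She should run fusion beads through the procedure without lysate, reduce DnaK with Mg-ATP washes during purification, and identify the band by mass spectrometry, distinguishing DnaK from mouse Hsp70 and Hsc70. Lysate-dependent recovery of mouse Hsp70 would support association, while direct binding would require purified proteins.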